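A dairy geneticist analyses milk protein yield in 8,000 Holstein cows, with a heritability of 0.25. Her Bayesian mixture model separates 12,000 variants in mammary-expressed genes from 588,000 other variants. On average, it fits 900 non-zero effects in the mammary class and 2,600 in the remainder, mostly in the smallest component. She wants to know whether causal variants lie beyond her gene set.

**Do the 2,600 effects settle her question?**

They do not. Through linkage disequilibrium, even an annotation containing every causal variant can lose a few hundred to a few thousand small effects to the remainder.

**What should she do?**

She should simulate replicate traits on these cows' genotypes at heritability 0.25, first with only mammary-class causal variants, then with progressively more elsewhere, and refit with unchanged classes.

**What if the mammary-only scenario reproduces her counts?**

Outside causes are then neither established nor excluded. She should report it alongside every other matching scenario.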